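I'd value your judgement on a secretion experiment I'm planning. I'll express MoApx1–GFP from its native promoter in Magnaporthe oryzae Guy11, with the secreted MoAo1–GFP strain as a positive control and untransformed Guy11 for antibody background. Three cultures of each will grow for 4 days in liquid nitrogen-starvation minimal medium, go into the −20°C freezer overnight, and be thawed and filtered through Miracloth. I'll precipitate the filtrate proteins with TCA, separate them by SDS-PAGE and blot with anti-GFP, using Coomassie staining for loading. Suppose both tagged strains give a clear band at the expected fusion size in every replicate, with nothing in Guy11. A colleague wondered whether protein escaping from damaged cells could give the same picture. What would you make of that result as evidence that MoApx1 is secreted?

My first thought was the four days of starvation, since some hyphae will die and leak in that time. That might add a modest background, but the bigger source comes afterwards: you're freezing the cultures with the mycelium still in the medium. Slow freezing at −20°C followed by thawing ruptures membranes, so soluble cell contents will spill out before you filter. Miracloth holds back the hyphae but passes the released protein, and TCA then concentrates it. With that much biomass, even partial release could give a clear band from an entirely intracellular protein.

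Would the controls reveal it? MoAo1–GFP would appear either way. Guy11 only shows that the antibody is specific, and Coomassie only shows loading. The expected band size fits leakage too, and all three replicates undergo the same damage.

I'd filter the cultures fresh, clear the filtrate by centrifugation and a 0.22 μm filter, and freeze only that cell-free liquid. I'd also grow a strain expressing cytosolic GFP and blot its filtrate beside its mycelial extract, or probe your samples for actin or tubulin, which would cover leakage during starvation as well. MoApx1–GFP in fresh filtrate with the cytosolic marker absent would be good evidence.

From the frozen cultures, though, I'd conclude only that the fusion is expressed. That band wouldn't establish secretion.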